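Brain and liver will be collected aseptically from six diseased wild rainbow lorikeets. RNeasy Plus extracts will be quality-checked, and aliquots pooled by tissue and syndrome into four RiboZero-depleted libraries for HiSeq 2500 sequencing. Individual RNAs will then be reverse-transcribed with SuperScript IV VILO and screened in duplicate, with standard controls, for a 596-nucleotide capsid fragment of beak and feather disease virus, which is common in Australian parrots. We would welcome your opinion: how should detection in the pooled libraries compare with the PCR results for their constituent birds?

My first thought is that beak and feather disease virus has a single-stranded DNA genome, while RNeasy Plus is designed to remove DNA. Would that hide it? Replicating virus makes rep and capsid transcripts, which survive ribosomal depletion and can be reverse-transcribed for PCR, and some small viral DNA may carry through as well. A bird with only a little inactive viral DNA could be missed, but both assays start from the same extracts, so I would not expect that to set them against each other.

I also wonder about cross-contamination, because infected parrots can carry enormous viral loads, especially in feather dust. A trace could produce a weak PCR band or a few stray reads. To change the overall comparison, however, it would have to give reproducible positives in otherwise negative samples while sparing the negative controls. With aseptic collection and duplicate reactions, I think that is unlikely, and several positive birds would be unsurprising for such a common virus. I would re-extract only if controls failed or a faint positive sat beside a very strong one.

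That leaves dilution by pooling. Six birds divided by syndrome means roughly three per library, so one bird's signal falls only a few fold. At ordinary HiSeq depth, that should matter only for infections already near the detection limit, where targeted PCR usually has the advantage, provided the RNA is intact enough to span 596 nucleotides.

I therefore expect the two methods to agree broadly. A library with convincing viral reads should contain at least one bird that is PCR-positive in that tissue, and a pool made entirely of PCR-negative samples should have essentially none. One heavily infected bird can make a whole pool positive, so read counts will not tell me how many birds are infected. Any mismatch is most likely to be a weakly PCR-positive bird whose pool yields few or no reads.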